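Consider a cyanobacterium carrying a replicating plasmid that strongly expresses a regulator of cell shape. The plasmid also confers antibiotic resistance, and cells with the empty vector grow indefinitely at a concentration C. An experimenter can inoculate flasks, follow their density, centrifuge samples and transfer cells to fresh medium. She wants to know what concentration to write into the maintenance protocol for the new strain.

Suppose a cell holds n plasmid copies. Resistance rises with n, so the antibiotic sets a minimum copy number that increases with dose. The regulator also rises with n, so its harmful effects set a maximum. A culture lasts only while the minimum stays below the maximum. The empty vector lacks this protein-imposed maximum, which explains why C can be about ten times too high.

Selection and damage take generations to act. A first flask can therefore grow at around four times the lasting limit. This model is plausible, but copy number has not been measured, so the limit must be found directly.

The procedure follows from these points. To bracket a limit near C/10, keep a stock at C/15 and test successive halvings from C to C/32, typically reaching low single digits in µg/ml for kanamycin. To expose delayed death, subculture several times, checking each supernatant for the blue or pink of lysis. Because weak selection may permit plasmid loss, include plasmid-free cells and verify retention. Accept a dose with repeated growth, no lysis and an immunoblot showing more protein than the empty-vector strain at that dose.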